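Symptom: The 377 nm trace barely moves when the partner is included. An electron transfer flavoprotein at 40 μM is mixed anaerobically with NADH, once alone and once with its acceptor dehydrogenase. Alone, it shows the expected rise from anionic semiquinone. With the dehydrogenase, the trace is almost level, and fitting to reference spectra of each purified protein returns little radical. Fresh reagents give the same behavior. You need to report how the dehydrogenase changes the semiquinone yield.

Possible cause: Binding can lower the semiquinone's absorbance even while more radical forms. Fitting handles NADH consumption and hydroquinone formation, but free-protein references misread binding-induced dimming as missing radical. The error is ΔA/(Δε × path length), so with Δε = 6 mM⁻¹ cm⁻¹, losing 0.03 over 1 cm hides 5 μM.

Check: Titrate the flavoprotein anaerobically with dithionite until its 377 nm peak is maximal. Add the dehydrogenase at working concentration without further reductant, and compare with the dilution-corrected sum of the separate spectra. A rapid stopped-flow drop without dehydrogenase reduction suggests binding. Confirm by electron paramagnetic resonance (EPR) that the radical survived.

Remedy: Freeze matched reaction endpoints with and without dehydrogenase, plus resting protein. Record EPR spectra under identical, nonsaturating conditions. Convert double integrals to concentrations using semiquinone standards, or an independent spin standard if conversion is incomplete. Subtract resting signal and report these yields.

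Limits: The evidence for this masking comes from one protein pair. If your mixed and summed spectra agree for the relevant redox states, ordinary fitting remains appropriate.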